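How can a real defect pass a test? Plants that make a leaf-bleaching RNA in their veins are used to report its movement between cells. Mutants with poor movement still bleach, probably because the RNA also travels through sap and less affected channels.

Likewise, neurologically impaired mice can hang from an inverted grid as long as healthy ones, probably by keeping still, hooking their hind paws and wrapping their tails. Both tests score an outcome that can be reached in another way.

Consider a worked case.

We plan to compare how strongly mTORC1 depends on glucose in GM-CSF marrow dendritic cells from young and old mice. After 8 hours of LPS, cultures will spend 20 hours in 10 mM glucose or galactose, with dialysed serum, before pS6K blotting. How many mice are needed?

Like bleaching or hang time, pS6K does not reveal what sustains it. The counterpart of sap and tail is respiration, which rises in galactose, keeping the energy sensor AMPK off and mTORC1 on. Both ages could appear independent of glucose, however many mice were used.

Galactose therefore cannot stand in for glucose shortage, and sample size must wait for a different pilot. Lower glucose from 10 mM through 2 mM to zero, adding no other sugar. Include 20 nM rapamycin as the inhibited reference, check viability, and confirm that the AMPK marker pACC rises as pS6K falls. Then calculate numbers from the variation between mice in that low-glucose response.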